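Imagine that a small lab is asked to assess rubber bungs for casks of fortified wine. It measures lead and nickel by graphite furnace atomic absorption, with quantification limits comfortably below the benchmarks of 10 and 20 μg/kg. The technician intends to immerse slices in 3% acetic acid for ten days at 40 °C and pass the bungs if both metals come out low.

**1. Why would low readings fall short of clearing the bungs?**

They would describe release into acid only. Under the same exposure, some elastomers shed much more lead or nickel into 50% ethanol, and rubber can breach the nickel limit there while passing in acid. A furnace, like any detector, sees only what is in the liquid supplied.

**2. How should the technician change the plan?**

She should soak two slices in acid and two others in 50% ethanol, each at 2 mL per cm² of total surface, for the full ten days at 40 °C. Rubber-free blanks of both liquids go through every step, and the calibration must suit each liquid. She keeps the acid because it is the harsher test for some formulations.

**3. Suppose nickel, scaled to the cask, were below 20 μg/kg in acid and above it in ethanol. What should she report?**

She first confirms that blanks are clean and duplicates agree, locating the fault and repeating if they don't. The higher result then decides, so she reports that the bungs fail for nickel.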